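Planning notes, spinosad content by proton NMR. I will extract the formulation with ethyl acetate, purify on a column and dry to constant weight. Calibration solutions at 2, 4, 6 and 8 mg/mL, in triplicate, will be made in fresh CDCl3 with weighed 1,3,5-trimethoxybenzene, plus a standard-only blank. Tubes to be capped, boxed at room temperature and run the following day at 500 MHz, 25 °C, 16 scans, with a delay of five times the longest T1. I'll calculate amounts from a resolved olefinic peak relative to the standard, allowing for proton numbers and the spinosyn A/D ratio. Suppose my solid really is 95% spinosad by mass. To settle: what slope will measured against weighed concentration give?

The slope should be about 0.95, with an intercept close to zero. Weighed concentrations of 2, 4, 6 and 8 mg/mL should read about 1.9, 3.8, 5.7 and 7.6 mg/mL.

The balance counts everything in the solid, whereas the resolved olefinic peak counts only spinosyn. Dividing each integral by its proton number gives the molar ratio to trimethoxybenzene, and the weighed standard converts that to moles of analyte. Allowing for the A/D ratio, with molecular weights of about 732 and 746, then gives the mass of spinosad. Every milligram of solid supplies 0.95 mg, so the shortfall is proportional and appears in the slope.

Does leaving the tubes until the next day matter? Chloroform is volatile, but the tubes are capped, and any small loss concentrates analyte and standard equally, leaving their ratio unchanged. Old CDCl3 exposed to light can accumulate acid, which would matter for a compound with an amine and glycosidic bonds. Here the solvent is fresh and the tubes are in the dark for only a day. The spinosad is also at roughly 3 to 10 mM, far above any likely trace of acid, so appreciable degradation is not expected. The overnight wait can stay.

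The acquisition should add little bias. A delay of five times the longest T1 restores more than 99% of the magnetization for both compounds, leaving a relative error below 1%. Sixteen scans at 500 MHz should give adequate signal at these concentrations, with the most scatter at 2 mg/mL. Ordinary weighing and integration errors might move the fitted slope by roughly 0.01 to 0.02.

I will fit all twelve points with a free intercept and read the slope as the mass fraction of spinosad in the solid, expecting about 95%.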